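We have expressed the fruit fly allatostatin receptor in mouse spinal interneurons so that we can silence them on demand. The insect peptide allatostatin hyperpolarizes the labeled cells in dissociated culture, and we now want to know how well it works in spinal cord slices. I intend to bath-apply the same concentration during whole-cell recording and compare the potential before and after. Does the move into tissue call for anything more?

Your design is suitable. Moving into tissue needs an extra step when neighboring cells make the substance being applied, because their supply can saturate the response and hide the effect of your dose. One then suppresses production and tries again. Here the ligand is an insect peptide that mice do not make, so there is no local allatostatin to remove.

Record a stable baseline from a labeled cell, apply the culture concentration, and measure the potential between spikes at fixed times after the solution reaches the chamber. Subtract the baseline from each reading. Use current steps to measure input resistance and the current needed to evoke a spike, since these help show how effective the silencing is. Then wash out and check for recovery.

Include vehicle applications and cells that lack the receptor, and summarize the results by animal. If the effect is weaker than in culture, check receptor expression, peptide penetration and how close the resting potential lies to the potassium reversal potential. Otherwise, read the change directly as the peptide's effect in the slice.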